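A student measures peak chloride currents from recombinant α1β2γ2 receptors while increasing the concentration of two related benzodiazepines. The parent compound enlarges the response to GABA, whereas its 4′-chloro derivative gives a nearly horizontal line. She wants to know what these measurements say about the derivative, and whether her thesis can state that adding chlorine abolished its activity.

Start with what sets the current. Suppose classical-site binding multiplies it by P(c) at concentration c, while action elsewhere multiplies it by H(c). Assuming independence for illustration, she has measured:

A = I(GABA + derivative)/I(GABA) = P × H.

A horizontal line fixes only the product. Both factors could equal 1, or a 1.5-fold enhancement could meet a one-third reduction. Diazepam competition is also ambiguous, since either displacement or H below 1 lowers the current.

She therefore needs to force P to 1. Flumazenil does this by occupying the classical site, and including it in the denominator accounts for its own effect:

B = I(GABA + flumazenil + derivative)/I(GABA + flumazenil) ≈ H.

Both factors vary with concentration, so she should measure A and B across 1–3000 nM, using EC10 GABA, 3 µM flumazenil and pre-application. Rundown also lowers these ratios, which makes time-matched correction necessary.

After four or more independent experiments, a progressively falling B whose plateau confidence interval excludes 1 establishes inhibition. Cancellation remains an inference with limited evidence, although 4′ halogens raise suspicion. She can check it in receptors lacking a functional benzodiazepine site, where A itself should fall.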